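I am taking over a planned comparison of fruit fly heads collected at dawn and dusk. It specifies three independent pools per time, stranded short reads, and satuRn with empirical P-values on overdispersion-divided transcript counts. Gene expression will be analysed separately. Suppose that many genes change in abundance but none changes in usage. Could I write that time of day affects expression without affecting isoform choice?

That sentence would contrast two tests as though they were equally sensitive. When one is weaker, or receives data tailored to another model, a statistical difference can pass for a biological one.

SatuRn can return nothing from three replicates despite real switches. Division may further spoil its ranking, perhaps by skewing transcript shares. I could end up wrongly describing isoform choice as constant.

I will give satuRn raw estimates, and move the divided counts to diffSplice in edgeR 4.6 or later, filtering and normalising before glmQLFit. That should detect more without excess false calls. However, this comes from mouse simulations, and labs have had mixed outcomes. Before interpreting any absence, I will simulate twofold isoform changes with the fly annotation and three pools per group, and check how many each route finds.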